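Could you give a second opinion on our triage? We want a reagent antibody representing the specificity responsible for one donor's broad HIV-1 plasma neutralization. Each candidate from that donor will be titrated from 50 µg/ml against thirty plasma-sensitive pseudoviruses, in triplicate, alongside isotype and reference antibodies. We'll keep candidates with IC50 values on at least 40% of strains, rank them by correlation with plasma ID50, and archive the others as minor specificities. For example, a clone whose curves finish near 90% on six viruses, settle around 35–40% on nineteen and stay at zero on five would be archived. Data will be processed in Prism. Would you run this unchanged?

What does the example clone actually do? It reaches an IC50 on six of thirty viruses, so it scores 20% and fails. Yet it inhibits twenty-five. That gap makes me look harder at the nineteen partial curves.

Could they be noise? A single reading of 35% could be. But triplicate titrations and an isotype control should expose that. The five viruses at zero also argue against general toxicity. Is the clone simply weak? Then I would expect its curves to keep climbing at the top dose. These settle, which suggests it has saturated a sensitive fraction of each stock.

Why would a cloned pseudovirus have a resistant fraction? Its Env molecules share a sequence but differ in glycosylation and conformation. Antibodies that depend on those features can recognize many strains and still neutralize each incompletely. A plateau below 50% gives no IC50, however little antibody is needed to reach it.

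Could such a clone represent the main plasma specificity? I think so. Plasma can contain related antibodies that target the same site but tolerate different glycans. Together they could neutralize what one member leaves behind. This clone alone wouldn't reproduce the plasma, but it could mark the right epitope. Would the correlation step rescue it? No, because the filter removes it first. I can't tell whether it is the right clone, but I'm fairly sure these data wouldn't justify calling it minor.

So I would change the triage. In Prism, let the upper plateau float and record its height along with each curve's own midpoint. Count reproducible, dose-dependent inhibition above isotype toward breadth, and compare those profiles with plasma ID50. Before naming the responsible specificity, check that Env mutations which abolish a finalist's activity also reduce plasma neutralization. Keep the example clone in the running.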